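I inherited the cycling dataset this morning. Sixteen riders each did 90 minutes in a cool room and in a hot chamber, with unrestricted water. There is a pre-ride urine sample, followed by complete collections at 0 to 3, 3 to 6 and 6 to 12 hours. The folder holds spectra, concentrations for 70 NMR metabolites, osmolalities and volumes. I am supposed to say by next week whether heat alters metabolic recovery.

I want to divide by osmolality straight away, but these riders chose how much to drink, so dilution probably differs by time and room. Suppose someone goes from 840 to 140 mOsm/kg. Any reading that stays put becomes a sixfold increase, and unequal dilution between rooms would pass for a heat response. Switching to creatinine or probabilistic quotients would leave me with the same problem.

So my first question is whether the numbers are measurements at all. I'll sort by osmolality and examine assignments and fits in the weakest urine, where the software may have quantified noise. Then I'll count values under the quantification limit in all eight room and time groups. A clean pre-ride peak doesn't vouch for hour three. Metabolites that fail widely get dropped or limited to the comparisons they can support. Scattered low readings stay, flagged. True nondetects get censored, since a placeholder would be inflated by division too.

My other big question is whether each compound actually dilutes. I'll draw raw concentration against osmolality with both axes logarithmic, hoping for slopes near one and watching for tight, level bands. I need the within-group plots as well, because a real surge during peak dilution could make the pooled line look level. I have no validated cutoff, so I'll weigh each slope's uncertainty alongside assay precision. Compounds that ignore dilution leave the normalized table with a written reason, and I can look at interesting ones undivided. I should warn the team that the panel may shrink considerably.

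Only then will I divide µmol/L by mOsm/kg, giving roughly µmol/mOsm, and model the logs by room and time, allowing for repeated measures.

Any curve shaped like the reciprocal of osmolality gets a second look. Since this screening lacks benchmarking, I'll also compute concentration times volume and compare hot with cool for each interval. If a difference doesn't hold in the amounts excreted, my report will say so.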